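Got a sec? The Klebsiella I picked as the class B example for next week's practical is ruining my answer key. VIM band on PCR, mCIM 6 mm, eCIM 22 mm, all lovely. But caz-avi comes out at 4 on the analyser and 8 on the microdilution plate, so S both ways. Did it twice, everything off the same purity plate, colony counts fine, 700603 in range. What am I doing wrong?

Probably nothing. Your PCR and mCIM/eCIM make a convincing class B result, and some isolates with a working VIM do test susceptible to caz-avi by both methods. Your 4 and 8 agree within one dilution, and 8 is right on the breakpoint.

My first suspect is low zinc in the broth. VIM needs zinc, and standard susceptibility broths seem to hold too little for some strains, whereas the mCIM uses tryptic soy broth and a heavy inoculum. Your 700603 has no metalloenzyme, so it wouldn't notice. Next is a weakly expressed VIM, or a variant that handles ceftazidime poorly. Plasmid loss is unlikely with everything off one plate.

Repeat the microdilution with and without added zinc sulfate, trying several concentrations from 0.07 to 0.17 mM (about 20 to 50 mg/L of the heptahydrate, for investigation only). Include growth controls and ceftazidime alone, and put a caz-avi disk or strip on Mueller-Hinton agar alongside. A reproducible shift to resistant with zinc, especially by two or more dilutions, points to the medium. If ceftazidime stays low with or without avibactam and zinc, it's probably just the strain, which is still class B. If only ceftazidime alone is high, avibactam is probably blocking an accompanying ESBL or AmpC.

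For next week, I'd swap in a known NDM producer, such as K. pneumoniae ATCC BAA-2146, and run it through once beforehand. If you keep this one, have the key read "tests susceptible, report resistant, because avibactam doesn't inhibit class B enzymes." It would make a good bonus question on why a susceptible result can't rule out class B.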